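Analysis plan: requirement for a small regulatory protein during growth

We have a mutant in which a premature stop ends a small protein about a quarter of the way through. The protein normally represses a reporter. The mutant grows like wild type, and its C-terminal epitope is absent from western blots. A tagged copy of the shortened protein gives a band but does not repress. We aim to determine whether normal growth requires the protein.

The conclusion will rest on comparing the untagged mutant with an allele that makes no peptide. A remnant of about twenty residues can apparently keep full activity yet lose it when tagged. Even nine added residues lengthen it by nearly half and may disturb folding, binding or localization. Our fusion's band shows only that the fusion accumulates, and the mutant blot cannot detect anything ending before the epitope.

1. We will list all possible products, including the peptide before the stop and proteins from downstream in-frame starts.
2. We will build a null that makes none of them, using a stop at codon 2, removal of every in-frame start, or a deletion sparing overlapping genes. Removing only the first start could leave a shorter protein.
3. We will measure repression side by side for wild type, the exact mutant with nothing fused to its peptide, the null and an empty control. Transcripts will be nearly identical where possible, to separate peptide effects from RNA effects.
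4. From normalized signals, we will calculate retained activity as (null − mutant)/(null − wild type). A value near zero supports loss of repression, while a value near or above one indicates retention.
5. We will use the tagged fragment's results only if it behaves like an otherwise identical untagged construct. Trying another tag or the other end will not satisfy this condition.
6. We will measure growth of the null. If it alone is defective, we will test rescue by the untagged fragment. If it also grows normally, we will call the protein dispensable under these conditions.

Interim reports will state that truncation caused no detectable growth defect, that the remnant may be active, and that the requirement is unresolved. Evidence for this problem is limited and its frequency is unknown, so step 3 will decide whether it affects our allele.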